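Someone's first reaches with an unfamiliar cursor miss widely, mostly on one side. I've been reading how those learning trials drag down an estimate of error correction fitted to the entire session. Steady performance has to be fitted by itself. What interests me is that one estimate, spread over two behaviors, misrepresents the one that was wanted.

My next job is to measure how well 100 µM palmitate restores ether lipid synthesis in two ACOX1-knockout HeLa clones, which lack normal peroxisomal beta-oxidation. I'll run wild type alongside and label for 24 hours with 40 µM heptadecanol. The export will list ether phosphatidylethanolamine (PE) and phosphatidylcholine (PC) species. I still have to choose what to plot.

Collapsing that list would also mix behaviors, letting whatever doesn't respond damp whatever does. PE is my steady performance, and PC would drag down the fold recovery as the early reaches drag down the rate. I'd undersell the rescue. At least I needn't search for a boundary, since head groups supply one.

That expectation still needs checking in my ACOX1 clones, but in HeLa cells lacking HSD17B4, another enzyme of the same pathway, palmitate brings ether PE almost back to normal without shifting ether PC, while wild-type ether PC labeling drops markedly.

I'll plot PE(O-39:7) first and PC(O-37:4) in a secondary panel, each normalized to its class standard and protein, with the no-heptadecanol background subtracted. Rescue will mean a rise in each clone's own PE marker, set against both untreated and supplemented wild type.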